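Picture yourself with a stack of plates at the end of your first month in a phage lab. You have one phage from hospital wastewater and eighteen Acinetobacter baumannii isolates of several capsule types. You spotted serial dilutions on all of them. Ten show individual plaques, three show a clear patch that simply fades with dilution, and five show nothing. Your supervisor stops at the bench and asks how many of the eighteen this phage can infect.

Your answer is "at least ten". Those need no more work, but the other eight are unresolved. Clearing can happen with or without replication, and a phage that ignores a lawn may still multiply in broth. Capsule production differs between the two settings, although that explanation is unproven. Pouring more lawns just reproduces the bias.

First, choose an indicator, a strain on which your phage makes countable plaques. Everything depends on this, because without one a negative titration tells you nothing. It needn't be your propagation host, and capsule-deficient mutants are worth trying.

Next, dilute an overnight culture of each unresolved isolate 1:100 into 6 ml LB and add phage to about 10^4 PFU/ml. Shake triplicates at 37°C. Set up three controls: a known host to show amplification, phage alone to measure carryover, and bacteria alone to reveal prophages or inhibitors.

Keep them going for three days, transferring 1:100 daily. Sample before each transfer and at the end. Filter out the cells, or use chloroform if your phage tolerates it, and titre on the indicator.

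Now for the arithmetic. Without replication, a starting titre P0 becomes at most P0/100^k after k transfers. Two transfers leave about 1 PFU/ml, and your 5 µl spot needs 200 PFU/ml to show one plaque. So detectable titres well above carryover, with clean controls, mean "replicates in liquid". Phage that disappears here but thrives on the known host means "no infection detected". If amplification comes late or in one tube, suspect mutants and repeat from the original stock.

Report lawn and broth results separately. Evidence on how often lawns miss hosts is thin, so work out your own rate. In other species, the discrepancy can even reverse.

Finally, for therapy, compare OD600 curves with and without phage at a multiplicity of infection of 1. Check for aggregates and use only readings before clumping, roughly the first ten hours. That measures suppression. An unchanged curve cannot exclude infection, and replication alone does not promise a useful treatment.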